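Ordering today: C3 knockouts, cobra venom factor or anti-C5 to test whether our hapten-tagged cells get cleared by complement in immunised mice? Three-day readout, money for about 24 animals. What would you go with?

I'd order cobra venom factor. It lets you immunise normal mice and remove complement just before transfer, and depletion lasts about as long as your experiment. C3 knockouts make poorer antibody responses, which would confound any loss of clearance, while anti-C5 leaves C3 opsonisation intact and could miss the main mechanism.

Use four groups of six: immunised and adjuvant-only mice, each given venom factor or saline. Measure anti-hapten titres first and balance the immunised groups. A usual starting regimen is 20 to 25 µg per mouse i.p., split into two injections several hours apart on the day before transfer, with a top-up 48 hours after the first. Potency varies, so check the lot's activity and buy a purified, phospholipase-free preparation. The day's wait lets the initial burst of complement activation subside.

Inject a 1:1 mix of tagged and untagged cells carrying different dyes, around five million of each i.v., so that every mouse has an internal control. Follow their ratio in small bleeds at about 2 and 24 hours, then in blood and spleen at 72 hours. The early sample matters because Fc receptors may eventually clear the cells anyway, hiding a real complement contribution.

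Confirm depletion by C3 ELISA on cold EDTA plasma at transfer and at the end, aiming for under 10% of baseline. Before using any mice, it's also worth incubating tagged cells with fresh immune serum, if you have some, and staining for C3 deposition.

If clearance persists despite good depletion, test Fcγ receptors next, remembering that the two routes can be redundant. If it is blocked, anti-C5 (BB5.1, about 1 mg per mouse) becomes a useful follow-up to separate opsonisation from the terminal pathway, provided your strain is C5 sufficient. C3 knockouts are the better choice if you can give all recipients the same immune serum, or need to go beyond a week, when mice start neutralising the venom factor.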